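Why might a well-controlled experiment show no response? In one enzyme assay, the product announces itself by displacing a fluorescent dye from a molecular cage. DMSO, the solvent for test compounds, binds the cage weakly but is plentiful enough to displace the dye first, leaving little signal to change.

Similarly, an ion channel imaged by electron microscopy can look identical with and without its ligand, malate. The stabiliser cholesteryl hemisuccinate accumulates in the detergent around the protein and probably competes for the malate sites, holding both samples in blocked states.

Each time, a locally abundant helper flattens the comparison, and repetition would only reproduce the flatness.

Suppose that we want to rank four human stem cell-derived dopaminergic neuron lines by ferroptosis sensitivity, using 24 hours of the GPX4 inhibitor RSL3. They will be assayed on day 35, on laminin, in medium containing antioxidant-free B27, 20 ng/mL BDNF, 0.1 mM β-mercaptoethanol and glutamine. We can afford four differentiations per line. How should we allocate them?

Our abundant helper is β-mercaptoethanol (BME), and the comparison it could flatten is that between lines. In mouse motor neurons it can hide RSL3 killing despite antioxidant-free B27, even though the drug acts beyond cysteine supply. Unlike the competitors above, it probably works by removing radicals. We could spend every batch showing that all four lines look resistant. Evidence across labs is mixed, and protection in these cells is only suspected, so use the first batch to find out.

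1. Split each line's first differentiation into arms with and without BME, at equal density.
2. Exchange the medium fully, prepare drug in the matching medium, and check that vehicle wells tolerate removal.
3. Run twofold RSL3 dilutions from 2 µM to below 1 nM, with separate vehicle wells and blanks for each medium. Check for rescue by 1 µM ferrostatin-1.
4. Divide the EC50 with BME by that without, giving a lower bound if protected cells never fall to half viability.
5. Use the other three differentiations as replicates, omitting BME during treatment if it protected any line.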